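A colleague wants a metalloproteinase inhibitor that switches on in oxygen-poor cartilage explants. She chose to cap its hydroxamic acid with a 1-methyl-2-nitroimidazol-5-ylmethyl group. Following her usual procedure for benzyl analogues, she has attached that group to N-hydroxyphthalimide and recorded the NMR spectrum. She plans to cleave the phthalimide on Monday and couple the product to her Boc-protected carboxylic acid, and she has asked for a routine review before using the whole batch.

I recommend stopping before the cleavage. It would release a nitroimidazolylmethyl hydroxylamine that, unlike the benzyl reagent, is too unstable to base a route on. Chilling or immediate use cannot be assumed to help.

She should instead convert the protected acid to its hydroxamic acid with carbonyldiimidazole in dry THF, followed by hydroxylamine hydrochloride. She can then deprotonate it with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloromethyl nitroimidazole, and leave it stirring for 18 hours at room temperature. Boc removal comes last.

With other nucleophilic nitrogens protected, about 70–85% of O-alkyl product is a reasonable hope. Her scaffold is untested, however, so she needs a pilot using 1.0–1.1 equivalents each of base and chloride. The chloride is a potent alkylator, and the hydride mixture must remain small and unheated to limit runaway risk.

Carbon NMR and a negative ferric chloride test should establish the oxygen linkage, which mass alone cannot. HPLC should exclude free inhibitor before any cartilage is treated.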